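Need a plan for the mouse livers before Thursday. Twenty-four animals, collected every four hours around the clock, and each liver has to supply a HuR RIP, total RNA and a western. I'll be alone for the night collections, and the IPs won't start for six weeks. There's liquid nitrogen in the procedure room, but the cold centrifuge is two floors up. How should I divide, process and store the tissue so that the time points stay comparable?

Snap-freeze everything and make lysates later, so you won't need the centrifuge.

Prelabel five cryovials per mouse. Rinse the left lobe in cold PBS, blot, and cut two 150 mg pieces for RIP and backup, 30 mg for RNA and 50 mg for the western. Keep the remainder as a spare. Finish each mouse before starting the next, freezing within three minutes, and store at −80°C. Skip RNAlater for RIP tissue.

During the dark phase, euthanize under dim red light. Record actual times, and check that the nitrogen will last overnight.

In six weeks, pulverize the tissue frozen and lyse with RNase, protease and phosphatase inhibitors. Run four batches, each with one mouse per time point, using equal protein and one antibody lot.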